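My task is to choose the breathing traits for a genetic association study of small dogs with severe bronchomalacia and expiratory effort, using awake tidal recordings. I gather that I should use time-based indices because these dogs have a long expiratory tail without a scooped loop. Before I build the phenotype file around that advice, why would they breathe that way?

The cause is unsettled. Abdominal effort may empty the lungs early, with flow limitation creating the tail, or active expiration in any respiratory disease may end in a near-pause. Either way, these dogs empty fast and then move too little air to register much against volume, so concavity would be a poor trait. I will enter two traits: the proportion of expiration after flow falls below 25% of peak, and the area under the declining volume-time curve as a percentage of tidal volume times expiratory time. Case status will come from bronchoscopy.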